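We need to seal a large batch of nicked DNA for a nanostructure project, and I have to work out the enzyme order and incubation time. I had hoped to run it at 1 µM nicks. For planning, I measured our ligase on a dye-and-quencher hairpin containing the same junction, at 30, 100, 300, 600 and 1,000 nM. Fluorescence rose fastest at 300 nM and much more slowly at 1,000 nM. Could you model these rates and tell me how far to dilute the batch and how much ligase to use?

Check the slowdown on a gel before diluting anything. A concentrated molecular beacon can brighten late even when sealing is unimpaired, so modelling your present curve could produce a false Ki and a needlessly large reaction volume.

1. Ligate an end-labelled version without quencher at 30 to 1,000 nM, matching the buffer and temperature. Stop early and resolve it on a urea gel. Multiply each fraction ligated by its substrate concentration, since fractions alone decline with normal saturation. Only falling product amounts would support inhibition.

2. Find the reporter's ceiling by examining raw traces at 300, 600 and 1,200 nM for lags or reduced rates, and put your cutoff comfortably beneath them. About 300 nM is a starting guess with little evidence behind it. Higher wells are usable if they start promptly and match the gel.

3. Collect triplicates at 11, 22, 45, 75, 110, 150, 190 and 225 nM, checking these for lags as well. Use saturating ATP and about 1 nM ligase, or less if the dilute wells run out too fast.

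4. Calibrate with both nicked beacon and a sealed version made with one continuous strand replacing the two short ones. Convert each initial slope to a rate by dividing by the sealed calibration slope minus the nicked one.

5. Fit the valid rates to v = Vmax[S]/(Km + [S]) and take kcat = Vmax/[E], recording exclusions and their reasons. Reaching just twice Km is acceptable, though kcat will be approximate. Refit without the top point to check stability, and switch to gel time courses if Km is near or beyond the ceiling.

6. If the gel shows no inhibition, keep the batch at 1 µM. Estimate the enzyme needed for a chosen initial rate as [E] = v(Km + [S])/(kcat[S]). Treat [S]/v as a minimum incubation time, because sealing slows as nicks are consumed, and confirm completion on a small portion of the real material before ordering.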